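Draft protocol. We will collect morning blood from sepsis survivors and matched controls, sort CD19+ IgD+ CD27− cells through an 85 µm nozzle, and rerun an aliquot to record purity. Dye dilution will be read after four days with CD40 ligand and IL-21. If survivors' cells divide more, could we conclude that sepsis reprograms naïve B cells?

Comments. The same criteria both choose these cells and certify them. Such circular checks overlook impostors, and unequal numbers of impostors can imitate a biological change. Memory cells start dividing sooner, so having more in survivors' fractions could produce your result without reprogramming.

Computational gating of sequencing-based protein data can admit roughly 30% memory cells, varying with disease. Fluorescence sorting appears inexplicably cleaner, and labs disagree, so check before concluding:

1. Sequence receptors from each donor's fraction before culture.
2. Score isotype and mutations per sequence, expecting essentially unmutated IgM/IgD. Light mutation alone does not prove memory.
3. Consider CD20, CD21 and CD24 gates only for confirmed contamination. They waste cells, rest on computation alone and leave disease confounding behind.
4. If memory content differs between groups, repeat the proliferation analysis allowing for it.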